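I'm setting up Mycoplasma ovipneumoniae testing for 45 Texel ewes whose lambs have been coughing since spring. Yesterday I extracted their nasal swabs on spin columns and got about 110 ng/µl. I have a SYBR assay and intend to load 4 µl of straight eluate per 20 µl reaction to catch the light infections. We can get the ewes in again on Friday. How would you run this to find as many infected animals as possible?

Give every ewe two wells, one straight and one diluted tenfold, and count either if the melt peak is right. Your planned 440 ng input is worrying, because column-purified nasal extracts can suppress amplification entirely. Diluting may uncover several times more infected ewes despite supplying less target. Evidence across assays is limited, so return to straight eluate if dilution rescues nobody and adds the expected 3.3 cycles. On Friday, take long nasopharyngeal swabs. They yield more target with less inhibition, while nostril samples can miss most carriers at either strength.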